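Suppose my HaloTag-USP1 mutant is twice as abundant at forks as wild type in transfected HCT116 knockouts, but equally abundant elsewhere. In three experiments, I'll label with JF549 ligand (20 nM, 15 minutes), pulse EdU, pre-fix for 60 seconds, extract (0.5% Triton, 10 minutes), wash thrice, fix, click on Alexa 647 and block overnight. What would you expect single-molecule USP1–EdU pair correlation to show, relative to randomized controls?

I'll start with the ligand, which could linger without binding HaloTag and give spots that I would count as USP1. To hide a twofold difference, those spots would have to swamp the real signal or differ between constructs. At 20 nM, followed by detergent, three washes and an overnight block, little free dye should remain, and it has no particular reason to collect at EdU. Labelling may be incomplete, but it is covalent and should sample both proteins equally.

Next come the pre-fix and Triton. The fixative could trap passing molecules, while the detergent could strip loosely bound USP1 from forks. Sixty seconds should give only light crosslinking, helping to hold chromatin-bound protein while letting much of the soluble pool leave. Unequal retention could shift the ratio, but erasing it would require the mutant to survive extraction half as well as wild type, and nothing here suggests that. The later click reaction exposes the sample to copper and ascorbate, which can damage fluorescent proteins, but JF549 is a robust rhodamine attached to protein that is by then fixed. It should also last through blocking in the dark.

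Extraction also affects the arithmetic, because pair correlation is normalized to overall density. If nearly all the surviving USP1 were at labelled forks, doubling it would also double the denominator and conceal the change. With a short pulse marking only a small part of the chromatin, and the pre-fix retaining protein elsewhere, I think that extreme is unlikely. As a rough illustration, if a fifth of retained wild type is at forks, the normalized excess would still rise about 1.7-fold.

I expect both proteins to show short-range correlation with EdU above their flat randomized controls, with the mutant clearly higher. Its excess over the randomized baseline should approach twice that of wild type, probably falling somewhat short after density normalization.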